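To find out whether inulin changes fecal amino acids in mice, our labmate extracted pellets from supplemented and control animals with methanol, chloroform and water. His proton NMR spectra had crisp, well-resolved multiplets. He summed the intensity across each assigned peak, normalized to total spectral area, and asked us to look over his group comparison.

Integrating and normalizing is customary, but it cannot remove additive background. Such extracts may hide broad, sample-dependent signal at 1–5 ppm beneath crisp multiplets, mimicking a diet effect.

If his overlaid baselines separate, he should preferably rerun everything as fecal water filtered at 3 kDa. Otherwise, he should subtract a running minimum from each spectrum, initially searching 175 Hz each way, and zero the signal-free end. Ultrafiltered aliquots from both diets should determine the single width used. He can then reintegrate, avoiding water, and report differences that the filtrates support.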